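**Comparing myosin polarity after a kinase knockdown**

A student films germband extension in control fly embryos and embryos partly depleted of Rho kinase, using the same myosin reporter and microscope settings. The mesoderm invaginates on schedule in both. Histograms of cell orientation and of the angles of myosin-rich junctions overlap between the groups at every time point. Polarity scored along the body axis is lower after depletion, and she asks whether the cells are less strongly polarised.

Keep the axis-based score and read its fall as weaker polarity. Such scores mislead when a tissue pull turns enriched junctions nearer the axis in one group, mimicking recruitment. Here those junctions share the same orientations, so alignment scales both scores equally. Average the score within each embryo at matched times from extension onset, then report the group difference with a confidence interval. Published evidence on the effects of pulling is mixed, so inspect the angle histograms afresh for each new perturbation.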